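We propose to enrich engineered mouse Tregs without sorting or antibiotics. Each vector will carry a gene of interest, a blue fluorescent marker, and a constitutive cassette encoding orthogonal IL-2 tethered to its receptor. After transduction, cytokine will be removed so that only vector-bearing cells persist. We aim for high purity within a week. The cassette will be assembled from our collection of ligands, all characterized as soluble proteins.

Review. The last sentence passes over a consequential choice. Components characterized apart are to be used permanently coupled, where ease of binding may no longer be what limits them. A ligand that captures its receptor straight after synthesis could cause its early destruction, leaving little to signal. That mechanism is only proposed, but it gives reason to distrust the catalog values.

Here, selection depends wholly on the survival gap between cassette-bearing and starved cells. With a potent orthogonal IL-2, that gap can nearly vanish, and you would lose the engineered cells along with the rest.

Please state that soluble and tethered rankings can be opposite, with a weak variant providing the lasting support, and budget for a pilot, since the evidence extends to only two variants. Test a range of affinities, including apparently inadequate ones, each with CD25-derived and glycine-serine linkers of 15–26 residues. Include fed and starved controls, and check phospho-STAT5 at first expression and on day three. Adopt the cassette with the highest ratio of blue-cell frequency on day five to day one, once Bcl-2 and dye dilution show that those cells are surviving and dividing.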